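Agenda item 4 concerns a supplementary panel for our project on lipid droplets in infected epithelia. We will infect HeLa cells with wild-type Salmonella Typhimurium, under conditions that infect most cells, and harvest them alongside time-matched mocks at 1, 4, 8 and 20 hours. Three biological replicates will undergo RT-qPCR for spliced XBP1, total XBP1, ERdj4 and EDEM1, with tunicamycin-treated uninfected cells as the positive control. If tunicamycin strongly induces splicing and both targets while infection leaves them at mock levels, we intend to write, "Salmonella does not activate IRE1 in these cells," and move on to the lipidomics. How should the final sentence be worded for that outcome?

A negative result is informative when the experiment had a fair chance of seeing a response, so begin with how one could be missed. Uninfected neighbours can dilute a signal, but most of your cells will be infected. Time in culture can shift the baseline, but each harvest has its own mock. A brief pulse could fall between harvests, although four times spanning early and late infection, with downstream transcripts that can outlast splicing, give reasonable coverage.

Next, consider what tunicamycin tells you. It shows that these cells can splice XBP1 and that your assay detects it. Measuring total XBP1 also separates a change in splicing from a change in transcript supply. Three replicates could miss a small effect, but flat results would be good evidence against a substantial response at those times.

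Now look at what the readouts have in common. IRE1 cuts XBP1 messenger RNA, and the protein made from the spliced message helps induce ERdj4 and EDEM1. Their agreement therefore reports on a single chain of events. IRE1 also phosphorylates itself, can signal through TRAF2 to JNK, and can degrade other RNAs, and these activities do not always track XBP1 splicing. Infected cells might engage them with little splicing, or the bacteria might interfere with the splicing step itself. Tunicamycin in uninfected cells would look just as convincing in either case.

Nothing here shows that either happens. The risk is that your sentence rules them out unmeasured, and could lead you to dismiss IRE1 when interpreting the lipids. For a supplementary panel, naming what you measured solves that.

Write, "Under these conditions, Salmonella Typhimurium infection did not detectably increase XBP1 splicing or ERdj4 and EDEM1 mRNA in HeLa cells at 1, 4, 8 or 20 hours, whereas tunicamycin strongly induced all three." Then move on to the lipidomics. You can be confident in that statement for this outcome, while IRE1's other activities remain untested.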